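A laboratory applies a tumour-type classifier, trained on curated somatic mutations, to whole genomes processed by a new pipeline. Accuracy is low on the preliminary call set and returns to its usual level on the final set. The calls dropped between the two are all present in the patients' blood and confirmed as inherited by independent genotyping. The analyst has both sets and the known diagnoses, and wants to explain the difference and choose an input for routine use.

Most analysts would first subtract all the inherited variants and classify what remains. Whether that explanation is sufficient follows from how the counts arise.

For substitution class k, write the observed count as N(k) = S(k) + G(k) + A(k), where S is somatic, G is germline and A is technical error. A model using proportions sees N(k) divided by the total over all classes. When a pipeline repeatedly miscalls one context, A piles up in one class and shifts every tumour the same way. Removing that artefact alone can then recover most of the lost accuracy, which makes it worth seeking.

Here, however, every dropped call is a confirmed inherited variant. The preliminary count minus the final count is therefore G(k), with no contribution from A(k). Germline variants occupy many classes throughout the genome, diluting both the somatic spectrum and its regional density. No technical artefact is available to explain this gap.

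The analyst should proceed as usual: subtract variants found in the matched blood, keep the standard quality filters, classify the final set and attribute the difference to germline contamination.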